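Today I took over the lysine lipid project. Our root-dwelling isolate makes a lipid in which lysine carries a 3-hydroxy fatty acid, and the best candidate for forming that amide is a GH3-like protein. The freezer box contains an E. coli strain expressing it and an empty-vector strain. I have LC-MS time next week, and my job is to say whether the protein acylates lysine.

I will start with crude lysate, since intact E. coli could show nothing even if the enzyme works. Both strains' extracts get ATP, Mg²⁺, lysine and free fatty acid sonicated with Triton X-100, followed by an hour at pH 8 and 30°C before lipid extraction. Palmitate and the hydroxy acid go in separate tubes. Using only the chain found in the native lipid could leave me with a barely visible peak where a plain acid gives a strong one. The precedent is just one ornithine enzyme, so my paired tubes must show what this protein prefers.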